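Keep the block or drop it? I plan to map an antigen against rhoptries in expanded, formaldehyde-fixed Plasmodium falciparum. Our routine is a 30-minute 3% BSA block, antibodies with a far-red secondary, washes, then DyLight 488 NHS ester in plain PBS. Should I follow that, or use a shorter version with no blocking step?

Best answer. Crosstalk is what most people would ask about, but green and far-red separate easily.

Your routine does put an additive ahead of a general stain, and additives can change which structures such a stain shows. With this dye, 3% BSA shifts the picture from protein-dense organelles to outlines of the red cell, parasite and nuclear membranes. That is handy for subtracting from DAPI to split crowded nuclei, but it isn't the rhoptry map you want.

Although the mechanism is unknown, the requirement is clear: BSA has to be in the dye solution itself. Yours contains none, and gels that have been blocked and then stained in plain PBS still give the protein-density pattern. Dropping the block would gain you nothing there and could raise antibody background. Keep your 30-minute block, apply the antibodies, wash, and stain in PBS as usual.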